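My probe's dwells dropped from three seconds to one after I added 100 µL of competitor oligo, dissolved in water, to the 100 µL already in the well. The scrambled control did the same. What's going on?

You most likely halved the salt. Adding an equal volume of water dilutes the whole buffer twofold, and short duplexes dissociate faster with less sodium or magnesium. The scrambled control doing the same points to the addition itself rather than sequence-specific competition. The probe was diluted too, but that should lengthen the waits between events without changing the dwells.

These are the causes I'd consider, in order:

1. Lower ionic strength has destabilized the duplex. Make up the competitor in complete imaging buffer, or add a small volume of concentrated stock, such as 1 µL into 100 µL.

2. The dye is bleaching or blinking sooner. If you use an oxygen scavenger and Trolox, you halved those and mixed in aerated water. This could contribute, since threefold is a fairly large effect for salt alone. Replace the solution with fresh imaging mix, cover the well, and allow five to ten minutes for the oxygen to fall.

3. The temperature has risen. A few degrees matters for short probes, but this only applies if the oligo solution was warm or the stage has been heating up. Let everything equilibrate before recording.

The quickest check is to add 100 µL of plain water to a fresh 100 µL well, and 100 µL of complete imaging mix to another. If only the water shortens the dwells, dilution is responsible. Then halve the laser power on the diluted well. Dwells that lengthen implicate photophysics, while unchanged dwells point to salt.

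For the real experiment, prepare matched mixes with no competitor, competitor and scrambled oligo, all at the same final probe and buffer concentrations, and exchange the whole well. If the scrambled oligo still shortens dwells, check it for complementarity to the probe or target and desalt both stocks.

A competitor should make events less frequent, so compare dark times as well as dwells when judging whether it works. At hundreds of nanomolar it may also shorten the dwells of a short probe in a DNA gap, possibly by displacing it even without a toehold. This varies between systems, so check by titrating in constant buffer, looking for dwells that fall with the competitor but stay flat with the scrambled oligo.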